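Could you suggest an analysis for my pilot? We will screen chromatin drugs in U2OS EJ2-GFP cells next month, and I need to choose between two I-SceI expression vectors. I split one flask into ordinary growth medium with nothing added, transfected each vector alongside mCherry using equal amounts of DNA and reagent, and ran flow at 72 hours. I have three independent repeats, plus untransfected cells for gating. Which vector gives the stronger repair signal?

Compare them directly. Extra care is needed when one group receives a drug, which can turn an integrated reporter green without I-SceI and so conceal inhibition. Your cells came from one flask and received no drug, so that concern does not apply to this pilot.

Set a common gate using the untransfected cells, divide each well's GFP-positive fraction by its mCherry-positive fraction, and calculate the ratio between vectors within each repeat. Choose the vector that is consistently higher. If neither is, either will serve.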